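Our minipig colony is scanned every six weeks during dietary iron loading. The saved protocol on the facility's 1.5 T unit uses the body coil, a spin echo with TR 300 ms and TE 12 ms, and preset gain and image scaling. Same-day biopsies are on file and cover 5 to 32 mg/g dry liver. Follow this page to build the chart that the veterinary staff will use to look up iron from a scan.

1. Verify the presets and phantom readings, because the chart is valid only while the intensity scale stays put.
2. On a middle slice, measure S, the average of a liver square about 10 mm across. Stay off vessels and artifacts, which misrepresent the tissue.
3. Leave S undivided. This is the key choice. Our presets give a muscle reference little to correct, and at this TR and iron level its own variation can blur the calibration. Its small advantage belongs to TR 1200 ms.
4. Model ln(iron) = a + b × S with a random pig effect, since animals return, and let residual variance follow signal, since scatter may be uneven.
5. Try liver/paraspinal muscle in the same model, and compare percentage errors with each pig left out in turn. Step 3 has only modest evidence behind it, so switch if the ratio predicts better.
6. Otherwise, tabulate exp(a + b × S) over the biopsied range. Print the scanner, coil and settings on the chart, because raw intensities do not transfer.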